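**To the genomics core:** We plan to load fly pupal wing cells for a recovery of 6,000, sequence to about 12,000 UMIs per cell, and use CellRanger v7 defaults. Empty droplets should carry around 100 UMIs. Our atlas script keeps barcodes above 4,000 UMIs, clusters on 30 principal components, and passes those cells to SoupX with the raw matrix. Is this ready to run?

**Reply:** Your background estimate comes after an automatic decision about what counts as a cell, so I checked what gets through. Near-blanks mistaken for samples can exaggerate such an estimate. CellRanger sometimes accepts thousands of low-UMI barcodes, and SoupX can then report several times too much contamination, probably because many hold only ambient RNA.

That requires those barcodes to reach SoupX labelled as cells. Your script first demands forty times the content of an empty droplet, so they will be gone however many CellRanger calls. They remain in the raw matrix, where they belong. Go ahead with the default calling and the script as written.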